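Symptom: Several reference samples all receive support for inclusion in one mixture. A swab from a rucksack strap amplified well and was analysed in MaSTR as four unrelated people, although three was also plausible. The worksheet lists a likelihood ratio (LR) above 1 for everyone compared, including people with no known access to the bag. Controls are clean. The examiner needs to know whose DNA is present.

Likely cause: The worksheet may be using the Simple ("sub-source") LR. It loses track of contributor position between loci and tends to favour including non-contributors once the model has one person too many.

Remedy: Switch to the Overall ("sub-sub-source") LR, after checking your version's definitions. This takes the mean of the full-profile LRs for all positions, so it evaluates presence anywhere in the mixture. Absent people should then score around 1 or lower. Report whether three and four contributors lead to different conclusions.

Confirmation: Data on this behaviour are scarce, so try reproducing it by overcounting a mixture of known composition.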